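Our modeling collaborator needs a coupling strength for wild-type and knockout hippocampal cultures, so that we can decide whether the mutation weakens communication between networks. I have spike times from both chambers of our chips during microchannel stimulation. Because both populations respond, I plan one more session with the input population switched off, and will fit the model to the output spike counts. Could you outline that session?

Your coupling estimate depends most on how you switch that population off. Use CPP plus CNQX, each at 50 µM, to block its excitatory synapses. Tetrodotoxin can eliminate the great majority of evoked output responses even with opposing flow, probably by reaching the channel axons. Your model would read that as weak coupling in both genotypes, and normal spontaneous output would not expose the error.

Record an untreated stimulus train, repeat it after a sham exchange, and repeat it again with the antagonists in the input chamber. Hold the output fluid about 2 mm higher, and skip 20 minutes after each exchange. Count spikes per electrode at 10–300 ms on both sides.

Fit the model once input responses have vanished, apart from residual intrinsic or antidromic spikes, and output responses persist. Check any decline for antagonist leakage. The supporting evidence is narrow, so verify this in each genotype.

Tell your collaborator that these counts include recurrent activity within the output network, so the fitted value is not a monosynaptic strength.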